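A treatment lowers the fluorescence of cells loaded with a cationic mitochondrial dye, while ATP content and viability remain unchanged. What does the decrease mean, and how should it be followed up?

At low, non-quenching dye concentrations, the likeliest meaning is partial mitochondrial depolarisation. Normal ATP and viability are compatible with that, because glycolysis or faster respiration can compensate. With quench loading, however, an acute fall in whole-cell fluorescence suggests hyperpolarisation.

I would follow up in this order:

1. Establish the mode by adding 1 to 2 µM FCCP to control cells. Transient brightening indicates quenching, while a simple fall indicates non-quenching conditions. If quenching, check that your treatment also dims a mitochondria-free nuclear region, since mitochondria can dim without hyperpolarising, as with oligomycin and rhodamine 123 in some cells.
2. Repeat with 10 to 20 nM TMRM, equilibrated and present throughout, alongside vehicle, oligomycin and FCCP controls.
3. Check dye delivery, since plasma membrane depolarisation or increased efflux also lowers the signal. An unchanged mitochondrial to nuclear intensity ratio points this way, and a plasma membrane potential probe or efflux inhibitor separates the two.
4. For treatments lasting hours, normalise to cell number and check mitochondrial content with TOM20 or citrate synthase. For instant drops, test for optical interference by mixing treatment and dye without cells.
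5. Measure oxygen consumption. Increased oligomycin-resistant respiration indicates uncoupling, reduced maximal respiration suggests impaired electron transport or substrate supply, and increased ATP-linked respiration suggests greater demand.

Without a respirometer, measure lactate output and repeat the ATP assay with galactose replacing glucose. More lactate in glucose and falling ATP in galactose would indicate a mitochondrial defect that glycolysis had been masking.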